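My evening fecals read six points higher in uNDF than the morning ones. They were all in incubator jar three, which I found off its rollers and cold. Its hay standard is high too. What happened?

Jar three almost certainly underdigested. Cold and lack of mixing slowed the microbes, leaving digestible fiber that was counted as uNDF. The high hay standard points to the jar, so don't treat the six points as a time-of-day effect.

1. Discard that jar's results, since one standard can't reliably correct fecal samples.
2. Check the rollers, drive and heater, and confirm that a full jar keeps turning and holds 39 °C overnight.
3. Rerun the evening samples from fresh subsamples for the full incubation, with a few morning samples, blanks and the hay standard. Spread both sampling times across jars, and check them daily.

The morning values can stand if their standards were in range. If a gap remains with normal standards, it is probably real daily variation, so composite across sampling times.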